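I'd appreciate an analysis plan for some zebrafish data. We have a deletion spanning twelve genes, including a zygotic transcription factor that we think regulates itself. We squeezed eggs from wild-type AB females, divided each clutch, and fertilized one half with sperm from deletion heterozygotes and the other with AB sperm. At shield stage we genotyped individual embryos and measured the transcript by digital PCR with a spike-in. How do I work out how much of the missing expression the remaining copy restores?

Divide the mean normalized signal of the deletion carriers by that of the stage-matched AB controls. This ratio, R, is the estimate you need, and you can use it directly.

A deletion this large would be a concern if the egg donors had carried it. Their eggs could then differ in ways that lift a zygotic transcript and mimic compensation, and you would need crosses in both directions to separate the effects. Your two groups came from the very same wild-type clutches, so there is no difference between mothers to untangle and no extra cross to set up.

Next, convert R to the restored fraction, 2R − 1. A ratio of 0.5 means that nothing is restored, 0.75 means half, and 1 means all of it. For an interval, resample clutches and then embryos within them, keeping the two halves of each clutch paired. Plot the ratio for each clutch as well, to see whether one dominates the result. When you write it up, state that the deletion was supplied by sperm.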